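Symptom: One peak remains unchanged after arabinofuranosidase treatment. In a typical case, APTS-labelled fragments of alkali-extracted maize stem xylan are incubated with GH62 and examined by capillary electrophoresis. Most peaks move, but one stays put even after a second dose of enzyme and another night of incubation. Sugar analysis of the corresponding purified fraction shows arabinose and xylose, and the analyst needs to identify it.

Cleavage depends on a side chain's neighbours as well as its linkage. Arabinose or glucuronic acid on the adjacent xylose can protect an ordinary single arabinose from GH62, so more enzyme or time may achieve nothing.

Treat a fresh aliquot with GH51, which can remove such residues, and compare it with the GH62 digest and an untreated sample. A shift with GH51 alone suggests clustered side chains, whose positions need confirming by tandem mass spectrometry or NMR. Not every laboratory sees this pattern, so verify it with your enzymes on standards bearing isolated and adjacent arabinoses.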